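This method compares plasma membrane repair between genotypes by flow cytometry, using streptolysin O (SLO) and propidium iodide (PI). In suspended mouse embryonic fibroblasts, using one mild dose and gating in the valley between the dim and bright peaks can make a leaky line look normal. After 5 minutes of repair, caveolin-1 knockout cells score about as well as wild type that way, although their dim peak shifts right. With 1 minute of repair, moderate doses leave many knockout cells with intermediate staining. At a dose that leaves most cells of both lines leaky, a tight gate can show a roughly threefold gap in PI exclusion. Results differ between labs, so check this in your own cells.

The shifted and intermediate cells have probably resealed incompletely, admitting too little PI to join the bright peak. A few unrepaired pores may remain, or the cells may instead form more pores initially and repair normally.

Compare genotypes across a dose series, which in these fibroblasts reveals differences that a mild dose misses. Start with 50–300 ng/ml SLO plus a no-toxin control, and titrate each batch. One workable procedure is to bind toxin on ice for 5 minutes, warm to 37 °C with calcium for 1–2 minutes, and return to ice. Then add 50 μg/ml PI, wait 5 minutes, and analyze at least 10,000 cells.

Include calcium-free samples to compare wounding, with at least one nonsaturating dose. If these or the no-toxin baselines differ between genotypes, match them before interpreting repair.

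To check the readout, run no toxin and three or four doses with 1 and 5 minutes of repair. Overlay the histograms, and score the same files with both the valley gate and a gate at the upper edge of the no-toxin population. If shifted or intermediate cells fall below the valley gate, the tighter gate is the first thing to try.

The genotype difference also appears by microscopy in attached fibroblasts, so imaging provides a confirmation that needs neither detachment nor a flow gate. With other cell types, toxins, dyes or wounds, take the cheap precautions of varying wound strength and overlaying histograms, and run the check before rebuilding an established assay.

The usual valley gate and 5-minute repair remain appropriate when the readouts agree and the dim peaks overlie the no-toxin controls. By default, run the dose series, score it with both gates, and adopt the tighter gate or shorter time when it reproducibly reveals a difference that the usual settings miss.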